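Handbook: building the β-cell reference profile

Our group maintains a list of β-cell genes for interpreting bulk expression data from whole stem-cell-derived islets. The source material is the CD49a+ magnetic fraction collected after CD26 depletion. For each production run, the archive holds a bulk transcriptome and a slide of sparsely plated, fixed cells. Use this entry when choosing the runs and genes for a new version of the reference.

1. Stain each slide for insulin, somatostatin and DNA. δ cells can co-purify with β cells, and an insulin/NKX6.1 pair would not identify them.
2. Divide somatostatin-only cells by total nuclei, counting several hundred. Findings differ among labs, so every run needs its own figure.
3. Prefer runs with little carryover. Otherwise, δ transcripts enter the reference as β genes and distort later analyses.
4. Co-stain key gene products with each of the two hormones before listing them, because bulk RNA cannot reveal their cellular source.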